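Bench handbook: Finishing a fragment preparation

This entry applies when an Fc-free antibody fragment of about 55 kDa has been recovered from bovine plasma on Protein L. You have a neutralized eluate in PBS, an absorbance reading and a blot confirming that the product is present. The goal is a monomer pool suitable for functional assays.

1. Run the eluate through Protein G and save the unbound material. Bovine IgG can survive Protein L capture despite published specificities, and it sticks here while the fragment should pass.
2. Assay IgG and product before and after, since performance may vary between constructs.
3. Separate by size and reject the dimer shoulder, because albumin–product complexes elute early.
4. Inspect fractions on silver-stained 8% nonreducing gels, because a 50 kDa kappa species coelutes with monomer. Reduction should halve its apparent size.
5. Pool the cleanest fractions after an albumin blot, since albumin also migrates near the product.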